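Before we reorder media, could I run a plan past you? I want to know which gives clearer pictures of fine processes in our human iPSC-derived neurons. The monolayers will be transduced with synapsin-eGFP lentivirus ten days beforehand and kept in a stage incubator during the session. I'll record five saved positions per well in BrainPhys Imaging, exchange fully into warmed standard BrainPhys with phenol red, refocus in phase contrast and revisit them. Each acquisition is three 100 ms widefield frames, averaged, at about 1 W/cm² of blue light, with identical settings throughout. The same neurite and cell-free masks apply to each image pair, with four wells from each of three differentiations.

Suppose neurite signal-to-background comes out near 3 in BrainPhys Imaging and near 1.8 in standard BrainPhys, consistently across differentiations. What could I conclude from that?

The obvious reading is that BrainPhys Imaging gives better contrast, which makes sense because it is formulated to reduce background fluorescence under blue light.

Standard BrainPhys always comes second, though, so could the eGFP simply have faded? With unchanged background, going from 3 to 1.8 would mean losing at least 40% of the neurite signal. Your first acquisition delivers 0.3 seconds at 1 W/cm², or 0.3 J/cm². As a rough estimate, that bleaches well under 1% of eGFP, and a loss of 40% would take a minute or more of continuous exposure. Refocusing in phase contrast adds almost nothing, so bleaching is far too small to explain the gap.

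You are also comparing the same neurites with the same masks and settings, in warm medium, across three differentiations. You could conclude that BrainPhys Imaging gives about 1.7 times the neurite signal-to-background in your widefield eGFP setup, most likely through lower background. For pictures of fine processes, that is the one to order.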